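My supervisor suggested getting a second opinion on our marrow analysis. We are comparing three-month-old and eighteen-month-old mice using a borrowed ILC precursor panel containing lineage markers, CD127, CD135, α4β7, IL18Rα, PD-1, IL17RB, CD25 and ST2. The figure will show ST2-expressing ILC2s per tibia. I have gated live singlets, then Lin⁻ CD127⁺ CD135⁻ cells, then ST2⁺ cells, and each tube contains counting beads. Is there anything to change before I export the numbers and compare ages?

Go ahead and export them. Special gating is needed when counting late ILC2-committed precursors, which still lack ST2 and slip out of the usual progenitor gate as their α4β7 falls. Your figure concerns cells that already express ST2, and your ordinary ILC2 gate identifies them directly.

Confirm the ST2 cutoff against its fluorescence-minus-one control and apply it consistently to both ages. Convert events to cell numbers with the beads, adjust for the share of each tibia's marrow that you stained, and compare the groups with each mouse as one replicate.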